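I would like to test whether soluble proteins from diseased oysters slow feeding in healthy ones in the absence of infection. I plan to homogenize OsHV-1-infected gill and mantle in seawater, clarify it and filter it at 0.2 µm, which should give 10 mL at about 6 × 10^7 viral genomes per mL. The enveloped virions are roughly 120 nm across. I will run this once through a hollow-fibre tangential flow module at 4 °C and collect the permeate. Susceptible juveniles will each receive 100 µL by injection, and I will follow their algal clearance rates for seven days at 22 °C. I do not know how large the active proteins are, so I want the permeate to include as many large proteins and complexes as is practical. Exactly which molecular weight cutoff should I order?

How much virus must the membrane remove? Each injection of unprocessed filtrate would contain 0.1 mL × 6 × 10^7 per mL = 6 × 10^6 genomes. Even 99.99% retention leaves 6 × 10^6 × 10^-4 = 600. Not every genome is infectious, but injecting susceptible juveniles at 22 °C gives a small leak a good chance to amplify within seven days.

Wouldn't 750 kDa retain a 120 nm virion? I expect it would retain most, which suffices for concentrating virus. But the rating describes retention of test solutes, and a few oversized pores could leave that rating intact while making the permeate infectious. The same concern applies, less strongly, at 500 kDa.

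Could damaged virions slip through a tighter membrane? Bare capsids are still around 100 nm and should be poorly infectious. DNA fragments could pass, so I would not equate a positive permeate qPCR with infectivity. Nor would a negative result settle it, since the assay usually samples less than an oyster receives.

Why not choose 100 kDa, then? It offers more margin, but I would lose many of the large proteins you want, especially as homogenate fouls the fibres, and it would not fix a faulty seal. At 300 kDa, typical pores remain several times smaller than the virion, although large complexes will be lost and a negative result cannot exclude them.

What would I order? I would choose 300 kDa, in low-binding modified polyethersulfone. I expect useful passage of proteins up to roughly 100 kDa and declining passage above that, and I am only moderately confident that one pass will prevent infection. I would therefore test spare recipients for viral transcripts and rising viral DNA during the week, and compare feeding against separately housed oysters given identically prepared healthy-tissue permeate, since tissue extract alone might slow clearance.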